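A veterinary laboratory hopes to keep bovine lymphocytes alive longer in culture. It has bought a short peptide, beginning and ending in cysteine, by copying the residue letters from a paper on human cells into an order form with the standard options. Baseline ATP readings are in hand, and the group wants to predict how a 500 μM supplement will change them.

Standard ordering options leave both ends free, whereas the published peptide may have been capped. ATP reflects cells rescued minus cells harmed, and uncapped terminal cysteines can make harm dominate. Therefore, expect readings well below untreated cells.

Compare the certificate with the published methods, and order the acetylated, amidated form. To isolate harm, titrate peptide alone from 10 to 600 μM. Removing background and normalizing gives viability as 100 × (treated − blank)/(untreated − blank). Pursue only doses leaving roughly 90% or more. The toxicity evidence is thin, so compare both forms.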